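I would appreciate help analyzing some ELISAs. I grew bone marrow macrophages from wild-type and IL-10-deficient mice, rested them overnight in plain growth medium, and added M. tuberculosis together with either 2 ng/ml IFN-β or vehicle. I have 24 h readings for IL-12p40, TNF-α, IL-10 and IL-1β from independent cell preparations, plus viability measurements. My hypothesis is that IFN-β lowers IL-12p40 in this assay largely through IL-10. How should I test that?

Your hypothesis suits your design, and the standard comparison will test it. Reasoning from more IL-10 to less IL-12p40 becomes misleading when cells meet IFN-β some 8–12 h before the bacteria, because both cytokines can then rise. Your cells received interferon and bacteria together, so expect suppression and go ahead with the data you have.

1. Check that the readings fall within the standard curves, and correct for dilution. The IL-10-deficient samples may need further dilution because their baseline p40 is higher. Confirm that viability is similar across conditions.
2. Average the technical replicates within each preparation. The independent preparations are your units of replication.
3. For each genotype and preparation, divide p40 in infected wells with IFN-β by p40 in infected wells with vehicle. Percentage suppression is 100 × (1 − ratio).
4. Compare those ratios between genotypes. This is the decisive step, since different baselines make absolute drops in pg/ml misleading. Fit log concentration against genotype, treatment and their interaction, accounting for the pairing within preparations. Report the interaction as a ratio of ratios with its confidence interval.
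5. Use the other cytokines as supporting checks. In wild-type cells, IFN-β should raise IL-10 and lower TNF-α and IL-1β. IL-10 should be at background in the deficient cultures.

As a rough guide, expect wild-type cells to lose about two thirds of their p40 and deficient cells to lose about a quarter. Clearly weaker proportional suppression in the deficient cells would support your hypothesis, and any suppression that remains would point to an additional route independent of IL-10. If the interval is too wide to distinguish the genotypes, add independent preparations under the same protocol.

Plot each preparation's ratio so that readers can see the variation, and describe the outcome as the effect on IL-12p40 of IFN-β added at infection.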